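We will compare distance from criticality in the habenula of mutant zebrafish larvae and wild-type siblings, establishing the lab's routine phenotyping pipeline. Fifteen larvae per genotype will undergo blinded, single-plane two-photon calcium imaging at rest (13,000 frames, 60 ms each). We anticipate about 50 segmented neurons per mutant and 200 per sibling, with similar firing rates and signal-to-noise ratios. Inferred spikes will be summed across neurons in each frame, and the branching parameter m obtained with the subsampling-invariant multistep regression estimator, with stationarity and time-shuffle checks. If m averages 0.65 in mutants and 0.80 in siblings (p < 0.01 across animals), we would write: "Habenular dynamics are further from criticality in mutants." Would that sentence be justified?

Let's start with what m actually measures here, which is how fast the autocorrelation of the summed trace decays. With 60 ms frames, 0.65 and 0.80 correspond to about 140 and 270 ms. Thirteen minutes of recording is ample for those timescales, and your stationarity check addresses drift.

The obvious worry is 50 neurons against 200, and the estimator is meant to handle that. It does, provided that sampling fewer cells only scales the autocorrelation by a constant. Noise that is independent between frames does just that, so it's harmless.

But are inferred spikes that clean? Each cell can have its own temporal correlation, from bursting or from deconvolution smearing an event across frames. In the sum, those private contributions grow with the number of cells, while shared activity grows roughly with its square. So the shared component gets about four times the relative weight in siblings. If the private component is faster, a single exponential fit will return a lower m from 50 cells than from 200, even in identical networks. And your timescales are short enough for bursts and indicator residue to matter.

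Would anything you've planned catch that? Matching rates and signal-to-noise doesn't, because the effect arises with identical cells. Shuffling time destroys both components, so it passes either way. And a small p-value only shows that the difference is consistent, as a cell-count bias would be. The mutants may really differ, but this result couldn't tell you.

So the sentence isn't justified yet. I'd build count matching into the pipeline, repeatedly drawing the same number of neurons, about 50, from every larva and comparing each animal's average m using identical fit lags. If siblings fall to about 0.65, cell count explains the gap. If they stay clearly above the mutants, write the sentence and quote the matched values.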